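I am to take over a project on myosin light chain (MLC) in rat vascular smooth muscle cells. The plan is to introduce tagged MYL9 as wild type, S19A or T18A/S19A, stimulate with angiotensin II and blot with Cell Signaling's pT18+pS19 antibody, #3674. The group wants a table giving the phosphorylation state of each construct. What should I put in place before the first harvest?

I should run Phos-tag gels beside the ordinary ones and fill in the table from band positions. On blots of thrombin-stimulated porcine endothelial cells, #3674 detects human MYL12B S19A with just its T18 phosphate. My MYL9 mutant may react too. An ordinary gel puts all the phosphorylation states in one band, and validating on native lysate misses the problem, since there the antibody picks out di-phosphorylated MLC.

1. I will add an empty-vector culture to identify endogenous MLC, stimulate all four cultures and divide each lysate between the two gel types.
2. For Phos-tag, I will cast 10% polyacrylamide with 30 μM Phos-tag and 60 μM MnCl2, and load duplicate sets at 3.5 μg protein per lane.
3. After the run, those gels get 30 minutes in transfer buffer containing 2 mM EDTA, followed by 15 minutes in EDTA-free buffer.
4. I will transfer, fix the membranes in PBS with 0.5% formaldehyde for 45 minutes, rinse and block.
5. One set gets #3674 and the other a total-MLC antibody, both at 1:2,000 in Can-Get-Signal for 60–90 minutes. Washes, secondary antibodies and imaging follow.
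6. On the total-MLC blot, I will locate the tagged protein's zero-, one- and two-phosphate forms, working upward, and align the #3674 blot with them.

If S19A is blank with #3674, I need to see its phosphorylated form on the total-MLC blot before calling the antibody specific. Without T18 phosphorylation, the antibody has faced no test.

Staining cannot substitute for this. In the endothelial cells, #3674 barely stains S19A after formaldehyde fixation despite detecting it on blots, so any imaging will need its own controls.

If S19A gives a #3674 band at the one-phosphate level and the double mutant loses it, I will enter "pT18 alone." I will enter "di-phosphorylated" only for a band at the two-phosphate level.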